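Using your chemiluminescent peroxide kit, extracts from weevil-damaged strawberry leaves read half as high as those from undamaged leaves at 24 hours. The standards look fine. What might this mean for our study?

The damaged leaves may contain less peroxide, but interference is more likely. Strawberry is rich in phenolics, which can rise after feeding and suppress chemiluminescence. Standards in buffer won't reveal this.

Add a known amount of peroxide to both extracts, undiluted and diluted fivefold and tenfold. Poorer recovery in damaged samples, or a gap that closes on dilution, indicates interference. In that case, grind frozen tissue in cold 5% trichloroacetic acid with PVPP, then neutralise and read promptly. This also stops enzymes consuming peroxide during extraction.

If both recover about 80 to 120% and the difference holds per unit dry weight, it is probably real, perhaps reflecting induced antioxidant enzymes. Add samples from the first few hours, since you may have missed an earlier burst.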